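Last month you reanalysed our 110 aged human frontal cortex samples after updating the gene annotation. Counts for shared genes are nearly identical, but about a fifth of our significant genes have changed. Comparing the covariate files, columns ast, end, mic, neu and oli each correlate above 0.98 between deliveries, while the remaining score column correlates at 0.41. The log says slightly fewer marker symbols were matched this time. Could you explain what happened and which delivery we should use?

The likeliest explanation is an unstable oligodendrocyte precursor (OPC) score, although I don't have the run files here to confirm it. Those column names match BRETIGEA, whose sixth score is opc. Each score summarises the dominant pattern among a cell type's markers. Its OPC markers barely correlate with each other in aged bulk cortex, so losing a few to renamed symbols can change that pattern completely. Adjusting for the changed score then moves borderline genes across the significance threshold.

I wouldn't treat either delivery as final. Keep the new annotation, recover the unmatched markers through Ensembl IDs or previous HGNC symbols, and rerun with the five stable scores plus your usual covariates. Include OPCs only as a sensitivity analysis, since restoring the old score wouldn't make it reliable. To check that choice, calculate each type's median pairwise marker correlation and rescore with 100 random marker subsets. A median near 0.1 and scores that disagree between draws support exclusion.

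The quickest confirmation of the cause is to fit the new counts with the old covariate file, then swap in only the new opc column. The old results should return and then shift again. If they don't return, compare the gene filters, model formulas and software versions.

Also plot the fold changes from the two deliveries against each other. If they agree closely and the changed genes sit near your FDR cutoff, your main conclusions probably stand. Until the rerun, base any follow-up work on genes significant in both.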